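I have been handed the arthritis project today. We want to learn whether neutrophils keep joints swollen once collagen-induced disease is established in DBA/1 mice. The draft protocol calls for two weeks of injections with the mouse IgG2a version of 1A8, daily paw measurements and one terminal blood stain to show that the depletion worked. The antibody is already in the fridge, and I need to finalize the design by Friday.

I should count monocytes as carefully as neutrophils, and budget for a second regimen in case they increase. Murinized 1A8 can give excellent depletion together with monocytosis. Surplus monocytes could keep a paw swollen or shift swelling themselves, making either outcome ambiguous. The evidence is slim and the antibody comparison comes from skin, so I must find out what happens in our joints.

First, each depleting antibody gets its own arthritic, isotype-matched controls.

Second, one terminal stain would miss rebound. I will take small blood samples before treatment, 24 hours after every dose and immediately before redosing, then digest a consistently dissected ankle at the end.

Third, the injected antibody will block Ly6G staining. Within live CD45+ CD11b+ events, I will call neutrophils Ly6C-intermediate and Siglec-F-negative, adding CD115-negative for blood. Monocytes will be CD115-positive in blood and Ly6C-high in tissue. I need to confirm those gates on control joints.

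Fourth, I want numbers per microliter and per ankle, expressed as treated-to-control ratios with confidence intervals. Removing a fraction f of leukocytes multiplies the remaining shares by 1/(1−f), so percentages could show an expansion that never happened.

Fifth, passing means persistent neutrophil loss with no material monocyte change in either direction, at either site, relative to control variability. A wide interval does not pass. If the counts are stable, one regimen will do.

Sixth, and most important, a rise means repeating before I interpret anything. I would try rat 1A8 and measure everything again, since it may fade with prolonged dosing or disturb monocytes too. My fallback is an independent way of removing neutrophils, checked identically.

Finally, matching improvement under both regimens would implicate neutrophils. No improvement under either would argue against them, provided joint neutrophils fell substantially. Improvement with rat antibody alone would hint at monocyte compensation. Improvement with murinized antibody alone could reflect deeper depletion or monocytosis, and I would report it as unresolved.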